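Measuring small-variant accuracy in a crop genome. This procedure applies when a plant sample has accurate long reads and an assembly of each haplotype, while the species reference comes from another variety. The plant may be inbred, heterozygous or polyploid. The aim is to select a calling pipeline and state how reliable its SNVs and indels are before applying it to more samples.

A read from sequence that is absent in the reference has nowhere correct to align. In repetitive plants it often settles on a related repeat, even at mapping quality 60. Confident-region masks govern only where calls are scored, so such reads still create false variants and can cost more than polyploidy. Expect little trouble if the reference closely represents the sample.

1. Establish truth by aligning every haplotype to the reference with minimap2 asm5, or asm20 for divergence like potato's. Retain regions that are one-to-one in all haplotypes. In diploids, validate variants with read k-mers, aiming for over 99% support.
2. Make minimap2 the baseline read aligner and measure Winnowmap2 against it. They perform alike in humans, but expect Winnowmap2 to lose F1 in divergent plants, possibly because it confidently places reads that belong nowhere. Support is limited, and minimap2-derived truth may flatter minimap2. Do not extend the ranking to structural variants or mapping to a sample's own assembly.
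3. Use GATK HaplotypeCaller at the true ploidy, since diploid-trained DeepVariant can miss over half of a tetraploid's single-copy alleles. Discard calls with quality by depth under 2, or under 5 for single-base indels.
4. For each aligner at several depths, tabulate precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels and detection from dosage-correct genotyping, because they fail differently.
5. Inspect the failures. Detected but misgenotyped alleles indicate dosage uncertainty. Scattered single-copy indels that multiply with depth suggest sequencing artifacts. Clustered false SNVs despite high recall suggest mismapping.
6. Run the decisive check by simulating about 10-fold and 30-fold reads from the assembly. Keep those with over half their bases originating in one-to-one regions, and process both filtered and unfiltered sets. If mismapping is the cause, filtering restores precision and abolishes the depth penalty, sometimes at the expense of recall.
7. After a positive result, try a closer reference, tighter masks or a pangenome with similar haplotypes. Repeat the benchmark, because none is a proven fix.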